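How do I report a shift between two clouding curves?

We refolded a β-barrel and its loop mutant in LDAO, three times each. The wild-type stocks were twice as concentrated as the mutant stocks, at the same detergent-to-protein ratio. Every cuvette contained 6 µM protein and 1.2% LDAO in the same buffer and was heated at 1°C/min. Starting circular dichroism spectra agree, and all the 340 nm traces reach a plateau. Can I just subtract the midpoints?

Fit each trace to a sigmoid, then subtract the mean wild-type midpoint from the mean mutant midpoint. With s₁ and s₂ as the standard deviations across refoldings, the difference has standard error √(s₁²/3 + s₂²/3).

A shared ratio can mislead when the scanned samples differ in absolute concentration, because raising detergent and protein together can lift the midpoint. Your cuvettes all held 6 µM protein and 1.2% LDAO, so no extra concentration series is needed. Report the difference as a shift in apparent aggregation midpoint under those conditions.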